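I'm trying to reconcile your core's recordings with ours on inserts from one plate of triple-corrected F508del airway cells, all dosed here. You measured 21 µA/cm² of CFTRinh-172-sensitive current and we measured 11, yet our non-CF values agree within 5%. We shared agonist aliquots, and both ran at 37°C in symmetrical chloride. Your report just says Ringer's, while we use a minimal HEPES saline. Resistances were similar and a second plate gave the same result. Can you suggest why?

My best bet is phosphate. Ringer's usually contains it and minimal HEPES salines often don't, so compare both recipes. Without it, corrected F508del current can fall while non-CF current holds, possibly because sodium-coupled phosphate uptake helps the mutant channel open. Missing bicarbonate or glucose could also contribute, since they support anion transport and ATP supply.

Split one plate on your rig between your saline, saline with phosphate, saline with 10 mM glucose if it lacks it, and our exact Ringer's. Use 1.24 mM K2HPO4 plus 2.4 mM KH2PO4 bilaterally, matching potassium and chloride and keeping apical sodium. Gas bicarbonate solutions with 95% O2/5% CO2, check for precipitate and pH 7.4 at 37°C, and keep CO2 off the HEPES. Recovery toward 21 µA/cm² with phosphate alone would settle it. In that case, remeasure with phosphate rather than scaling your old values.

If the gap persists, compare time out of corrector before recording, ivacaftor carryover in the chambers, and cooling during transport, which can add rescue if prolonged.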